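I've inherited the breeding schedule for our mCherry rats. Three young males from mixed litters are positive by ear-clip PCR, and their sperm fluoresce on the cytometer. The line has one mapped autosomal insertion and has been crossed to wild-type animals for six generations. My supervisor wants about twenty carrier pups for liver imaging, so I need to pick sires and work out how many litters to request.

The usual approach is to trust the ear-clip PCR and apply Mendelian ratios, and its weakness is that it assumes the DNA in the clip belongs to the animal. That fails in marmosets, where littermates exchange blood stem cells before birth. There, a non-carrier can test positive in skin and may even have fluorescent sperm, so I would want PCR on sperm and on fibroblasts depleted of blood cells.

These are rats, however, and their fetuses have separate circulations. Having transgenic littermates casts no doubt on their genotypes. I can use the routine procedure.

First, I'll read the existing PCR records to confirm that the host gene amplified, the known carrier was positive, and the wild-type and water controls had no transgene band. If so, all three males count as carriers.

Second, I'll choose among them by health, fertility and relatedness to the females. The sperm percentages won't help me rank them, because connected spermatids share protein whether or not they received the insertion.

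Third, I'll calculate transmission. These males inherited the gene and each had a wild-type parent, so they are hemizygous, and founder mosaicism is no concern. The fraction for n unlinked insertions is 1 − 0.5^n, which gives one half here.

Fourth, I'll size the request. Twenty carriers will take about forty pups. If our records support ten pups per litter, that means four litters, and I'll allow a fifth for chance and losses.

Fifth, I'll genotype the pups from ordinary ear clips and compare the total with the expected half, remembering that single litters vary.

Finally, I'll check mCherry in liver from the first carriers, since inheritance does not guarantee expression. I can request the pairings today.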